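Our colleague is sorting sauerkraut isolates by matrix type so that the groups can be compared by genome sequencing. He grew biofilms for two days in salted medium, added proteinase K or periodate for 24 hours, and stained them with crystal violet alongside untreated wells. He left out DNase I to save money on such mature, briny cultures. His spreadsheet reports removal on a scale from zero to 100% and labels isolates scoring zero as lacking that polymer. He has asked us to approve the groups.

The groups should wait, chiefly because his scale hides increases. Staining depends on dye uptake as well as on retained biomass. Both of his reagents can darken an established film, possibly by leaving it looser but still attached. His spreadsheet would label such an isolate as lacking the polymer, and the genome comparison would inherit the error.

He has also omitted what could be the only treatment to lower staining. DNA may hold a two-day lactic acid bacterial film together, and DNase can work in briny spent medium. The evidence is narrow, and many films do yield to protease or periodate, so he should repeat the work for each isolate as follows.

1. Use cation exchange resin to extract matrix from biofilm and planktonic cells at equal density. Read fluorescence near 280 nm excitation and 370 nm emission. Comparable signals hint that the protein is ordinary surface material, so protease may leave staining unchanged or higher.
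2. Follow biofilm accumulation over time, and stain wells at the moment of dosing. A day's treatment of a growing film also affects its development.
3. Run all three reagents, each with cell-free blanks and a control containing its whole buffer. Untreated wells cannot account for dye-binding additives such as SDS.
4. Photograph the stained plates before extraction to record changes in coverage.
5. Replace the removal score with R = (treated absorbance − its blank) / (buffer control absorbance − its blank), and test for rises and falls.
6. Follow up rises with attached cell counts or confocal biovolume. Unchanged or reduced biomass indicates altered dye binding, while greater biomass indicates growth or better retention during washing.

He can then group isolates by which reagents bring R below one, as this supports a role for those targets in keeping or building biomass. Values near one remain unresolved until reagent activity is confirmed in the medium. Values above one should be recorded as increased staining, with no claim that the polymer is missing.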